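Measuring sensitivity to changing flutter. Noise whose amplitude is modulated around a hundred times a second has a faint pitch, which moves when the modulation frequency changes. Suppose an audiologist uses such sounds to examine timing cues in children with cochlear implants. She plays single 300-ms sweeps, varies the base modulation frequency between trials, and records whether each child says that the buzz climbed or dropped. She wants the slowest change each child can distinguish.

Her answers will mix movement with height. A high buzz invites "climbed" even when height predicts nothing, so a fast drop from far above the usual range may be mislabeled more often than a moderate one. Plotting each direction's accuracy against base and speed exposes this.

An oddity task largely avoids the problem. Draw a base from 100–150 Hz and make both sweeps span base to base × 2^(rate × duration). Present one, then its twin and its reversal in random order. The child picks the mismatch, which demonstrates discrimination though not direction naming.

Train at 11 octaves/s, then mix rates doubling from 0.17 to 11 and adjust to bracket the child. Expect thresholds around 2.5 octaves/s, but pilot this, since it rests on sparse evidence from harmonic tones.

Fit a Weibull function of log rate per target direction, with a broad lapse prior such as 0 ± 30%. Take threshold where the inverse-normal transforms of the two fitted accuracies sum to 0.77, about 65% correct each. Stricter criteria lie too near many children's plateaus.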